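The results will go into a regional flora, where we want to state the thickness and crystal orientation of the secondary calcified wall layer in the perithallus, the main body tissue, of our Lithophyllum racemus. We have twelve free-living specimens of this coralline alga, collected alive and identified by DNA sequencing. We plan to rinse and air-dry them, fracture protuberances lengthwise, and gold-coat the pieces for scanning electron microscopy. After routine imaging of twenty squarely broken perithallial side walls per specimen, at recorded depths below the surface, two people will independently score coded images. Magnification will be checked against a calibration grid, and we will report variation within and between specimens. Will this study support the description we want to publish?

A dried, coated fragment has to stand in for the wall of a living alga, so the first question is whether preparation changes what you want to describe. Air-drying collapses cell contents and shrinks soft tissue, but perithallial walls in Lithophyllum are heavily mineralised with magnesium calcite. That rigid framework should neither shrink appreciably nor rearrange its crystals at room temperature. Because you collected the plants alive, alteration after death is also of little concern.

Gold adds material to the surface, typically around ten nanometres or somewhat more. That can soften the finest texture, but you are measuring a layer on the scale of hundreds of nanometres to a micrometre or more, and a thin coat does not change the direction of elongated crystals. The secondary layer lines the cell cavity and differs in crystal arrangement from the primary layer outside it, so a fresh fracture should show the boundary without etching. For a flora, the visible direction of the crystals relative to the wall is the appropriate meaning of orientation.

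An oblique break could exaggerate thickness, since the exposed width grows as one over the cosine of the angle away from square. Even fifteen degrees adds only about three and a half percent, however, and you are restricting measurements to squarely broken side walls. That error should be small beside natural variation.

The measured walls might also differ in age from the tissue as a whole, because secondary calcite can accumulate as cells become buried. Your recorded depths will expose such a trend, and reporting variation within and between specimens avoids treating 240 walls as 240 independent plants. Sequencing secures the name, while the grid and coded scoring cover scale and observer judgement.

I am confident that this study can support the description you want to publish, covering both the thickness and the crystal orientation of the secondary layer in your regional material. Proceed with it as designed.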